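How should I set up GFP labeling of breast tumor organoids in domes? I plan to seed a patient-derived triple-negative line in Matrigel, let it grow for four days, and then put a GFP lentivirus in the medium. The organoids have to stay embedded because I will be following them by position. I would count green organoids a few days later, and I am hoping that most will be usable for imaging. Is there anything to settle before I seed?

Change the gel. Set Matrigel keeps the vector from reaching these organoids, so almost none would turn green. Mix cold Matrigel 1:1 with a packed slurry of 0.5 wt% alginate microgels, seed in that, and let it set at 37 °C for 5–10 minutes. You can then expect about nine in ten to become GFP-positive. Pure Matrigel works if you transduce in suspension before seeding, but your schedule rules that out. Make your domes from the mixture, add the lentivirus overnight on day four, and titrate the dose.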